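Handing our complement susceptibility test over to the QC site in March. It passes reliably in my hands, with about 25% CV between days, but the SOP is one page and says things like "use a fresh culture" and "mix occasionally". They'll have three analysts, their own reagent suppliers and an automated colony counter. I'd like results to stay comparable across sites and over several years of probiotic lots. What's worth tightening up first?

Tighten the serum specification first, because it's likely to be your largest source of drift. Specify species, supplier and pooling, and reserve one large lot for both sites in single-use aliquots at minus 80°C. Qualify each replacement against the current lot in at least three parallel runs.

Next, replace "fresh culture" with a banked stock, a passage limit, an exact medium recipe and a harvest window, such as OD600 0.4 to 0.6 if that matches your practice. Allow no medium substitutions, since some E. coli strains die in serum after growth in LB but multiply in it after growth in M9 glucose. If yours is E. coli or a relative and the test supports a safety claim, compare both media, controls included, before fixing the SOP, and judge safety on the higher survival.

Calibrate OD against CFU at each site. Fix the inoculum, serum percentage, buffer (including calcium and magnesium), vessel, volume, temperature, timing, shaking speed and stopping method. Have an analyst watch you run it and write down what the SOP omits.

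Every run should include resistant and sensitive strains, heat-inactivated serum and a banked reference probiotic lot. Report log10 change from time zero, set validity limits from your historical data and chart the controls to catch drift. Your 25% CV is only about 0.1 log, which is good for this assay.

Before March, check their counter against manual counts on 30 or so plates, including crowded ones and small colonies, then lock its settings. Finally, have all three analysts test the same lots as you on three days, with acceptance limits agreed beforehand (0.3 log between sites is a reasonable starting point). Use shared reagents first, then introduce theirs, so any difference is traceable.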